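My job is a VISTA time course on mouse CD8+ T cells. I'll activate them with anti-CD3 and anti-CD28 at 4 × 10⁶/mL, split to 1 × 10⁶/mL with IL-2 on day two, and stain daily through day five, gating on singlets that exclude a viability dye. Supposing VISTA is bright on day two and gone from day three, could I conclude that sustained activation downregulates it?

Dying blasts are the obvious worry, but the dye removes them from the analysis. Harder to dismiss is a change of handling partway through the series. Anything caused by such a change appears at a reproducible time, and so passes for part of the cells' own programme.

All my late samples come after the split, so I could be crediting activation with the effect of dilution. For unknown reasons, activated mouse CD8+ cells lose surface VISTA within 24 hours below roughly 3 × 10⁶/mL, while crowded ones retain it for at least three days. The conclusion wouldn't stand.

On day two I'll divide one culture between 96-well plates at 1 and 4 × 10⁶ live cells/mL, 200 µL per well, with identical stimulation. I'll watch viability and medium colour, and feed by partial exchange at constant volume. Loss confined to the dilute arm would implicate the split, and I'll read the activation time course from the dense arm.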